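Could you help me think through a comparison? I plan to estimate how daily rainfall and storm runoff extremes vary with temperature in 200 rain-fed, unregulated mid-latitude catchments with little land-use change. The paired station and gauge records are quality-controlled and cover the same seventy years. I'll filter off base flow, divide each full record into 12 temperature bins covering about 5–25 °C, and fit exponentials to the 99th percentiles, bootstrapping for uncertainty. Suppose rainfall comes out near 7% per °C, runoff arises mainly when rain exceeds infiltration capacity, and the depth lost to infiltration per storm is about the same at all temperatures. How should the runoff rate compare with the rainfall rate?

Let's write storm runoff as Q = P − L, where P is rainfall and L is the infiltration loss. If L stays fixed, every extra millimetre of rain becomes runoff. We are adding the same increment to a smaller starting amount, so runoff's fractional sensitivity is roughly 7% multiplied by P/(P − L).

Could pooling seventy years manufacture that difference? We would need decades with unusual runoff for a given rainfall to cluster in particular temperature bins. But our 20 °C span comes mainly from seasons and weather, while decadal temperature shifts are roughly a degree or less, so every decade feeds nearly every bin. Both records also cover the same years, with no regulation and little land-use change. That leaves little room for a bias of several percentage points per degree.

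We should also consider that subtracting a constant makes the runoff curve depart from an exponential. If rainfall rises from 30 mm at 5 °C to about 116 mm at 25 °C, a 20 mm loss gives runoff rising from 10 to 96 mm. That averages roughly 12% per °C, steeper at the cold end and nearer 8–9% at the warm end. Curvature affects the fitted value, but the slope exceeds rainfall's throughout.

So we expect runoff to scale faster than 7% per °C. Locally, it would be about 9% where infiltration takes a quarter of the extreme rainfall and about 14% where it takes half, approaching 7% only where losses are small.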